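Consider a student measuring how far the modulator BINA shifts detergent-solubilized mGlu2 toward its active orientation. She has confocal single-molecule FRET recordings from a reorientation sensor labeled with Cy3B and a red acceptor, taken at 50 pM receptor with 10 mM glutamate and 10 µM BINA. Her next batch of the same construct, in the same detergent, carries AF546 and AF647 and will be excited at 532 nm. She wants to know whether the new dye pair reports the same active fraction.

She should keep BINA at 10 µM and repeat the established recipe. A change of donor calls for a lower dose when it brings an excitation wavelength at which the ligand adds background. BINA does this at 488 nm, which is why AF488 measurements start at 1 µM. Her new donor, however, is excited at 532 nm, where 10 µM BINA works with both Cy3B and AF546. Lowering the dose would only add a second variable to the comparison.

The measurement therefore proceeds normally. She prepares 50 pM receptor with 10 mM glutamate, with and without BINA, keeping the solvent fraction equal. She records the routine protein-free blanks at the working laser power and subtracts background for each channel and ligand condition:

corrected counts = raw counts − background rate × burst duration

She then determines the fraction of molecules in the active state for each dye pair. These populations are the quantities to compare, because different dyes can give different FRET efficiencies for the same conformation. Her report lists 10 µM BINA for both pairs.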